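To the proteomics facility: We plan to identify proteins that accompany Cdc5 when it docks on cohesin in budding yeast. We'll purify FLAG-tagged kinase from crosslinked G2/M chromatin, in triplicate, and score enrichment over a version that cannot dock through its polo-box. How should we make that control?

Reply: Every hit will be judged against a supposedly inactive bait. Minimal mutations often leave activity behind, which raises the baseline. Calcium channels with disabled pores, for example, can still support calcium spiking in cells, probably through a tiny remaining influx. If your control still docks, true partners will appear in both samples and be discarded.

The standard phosphate-pincer mutant, H641A/K643M, carries that risk, since it retains roughly 50–70% of Cdc5's chromatin immunoprecipitation signal at cohesin sites. Please disrupt the peptide-binding cleft with W517F/V518A/L530A, which nearly eliminates recruitment. It cannot support growth, so keep a repressible wild-type copy, shut that off for about 30 minutes in G1, and maintain repression into G2/M. Before submitting samples, confirm equal bait levels and loss of the cohesin subunit Scc1 from the control pulldown.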